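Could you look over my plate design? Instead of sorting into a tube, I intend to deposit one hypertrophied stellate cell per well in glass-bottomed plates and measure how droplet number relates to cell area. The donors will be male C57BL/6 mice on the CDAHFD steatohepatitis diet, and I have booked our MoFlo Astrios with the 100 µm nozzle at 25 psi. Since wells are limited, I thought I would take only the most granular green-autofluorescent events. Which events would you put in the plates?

A quick read of those plates would suggest that most hypertrophied cells lack discrete droplets, when your gate had selected for that appearance. Events with the highest side scatter mostly come out opaque, probably because they are dead or damaged, yet they remain bright green. Expect an intact cell about one time in four there, and one time in two at medium scatter. Sort a little of each band first and inspect it under phase contrast. If the medium band is clearly more intact, fill your plates from it. Otherwise, use all the bright events.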